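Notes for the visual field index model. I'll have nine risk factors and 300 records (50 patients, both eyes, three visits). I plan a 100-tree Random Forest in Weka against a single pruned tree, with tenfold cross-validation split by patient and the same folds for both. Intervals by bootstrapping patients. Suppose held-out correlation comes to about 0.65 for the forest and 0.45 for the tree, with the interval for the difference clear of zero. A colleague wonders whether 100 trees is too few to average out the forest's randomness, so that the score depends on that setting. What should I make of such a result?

I'll start with how much randomness 100 trees leave behind. For a given training set, the trees are independent random draws, so the variance this adds to their average is a hundredth of that for one tree. If individual trees scatter with a variance of roughly half the outcome variance, the forest retains about 0.005 of the outcome variance as noise. Against a prediction variance of perhaps 0.4 on the same scale, that lowers a correlation of 0.65 by roughly 0.004. Changing the seed might move it by around 0.01. To overturn the comparison, the effect would need to be a sizeable part of the 0.20 gap, so it is about an order of magnitude too small. More trees would also tend to help the forest slightly.

Next I wonder about having six related records per patient. If eyes or visits from one person appeared in both training and test sets, a forest could gain by recognising the patient. Splitting by patient prevents that, and bootstrapping patients respects the same dependence. With only 50 people, I expect each correlation to be fairly imprecise, and resampling fixed predictions omits some variation from retraining. Still, both models face the same folds and the paired interval excludes zero, so this mainly limits how precisely I can state the advantage.

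I would take the result at face value: the forest predicts visual field index in unseen patients from this population better than the single pruned tree, as I'd expect when averaging stabilises trees fitted to a small dataset. I'd report 0.65 against 0.45 with the interval for the difference, and keep 100 trees. A rerun with 1,000 would be a cheap way to reassure my colleague, but I expect it to change the score by only about 0.01 and leave the conclusion intact.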